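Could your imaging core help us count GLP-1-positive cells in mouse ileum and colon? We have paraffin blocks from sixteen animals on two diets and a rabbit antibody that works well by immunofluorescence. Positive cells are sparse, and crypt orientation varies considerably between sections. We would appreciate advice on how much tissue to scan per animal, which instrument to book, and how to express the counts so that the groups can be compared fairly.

Yes, this is a good job for a fluorescence slide scanner at 20×, since scanning whole sections avoids field selection bias with sparse cells. A motorised widefield with tiling also works, and confocal is unnecessary.

1. Start with three to five sections per region per animal, 4 to 5 µm thick and at least 100 µm apart. Aim for 100 or more positive cells per region, and match anatomical positions because L-cell density changes along the gut.
2. Stain both diets together with DAPI and a no-primary control. A far-red secondary reduces autofluorescence, and an empty green channel helps identify false positives. Keep exposures fixed.
3. Outline the epithelium in QuPath and count positive cells with a visible nucleus, blinded to diet. Check automated detection against some manual counts.
4. Report positive cells per 1,000 epithelial nuclei, which tolerates variable orientation, or per mm² of epithelium if nuclei segment poorly. Reserve counts per crypt for well-oriented areas, and measure crypt depth and villus height there, since diet can change the denominator.

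Analyse ileum and colon separately, with each animal contributing one value per region. Please bring stained slides from two animals per diet first, so we can set exposures and estimate scanning time before you cut the rest.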